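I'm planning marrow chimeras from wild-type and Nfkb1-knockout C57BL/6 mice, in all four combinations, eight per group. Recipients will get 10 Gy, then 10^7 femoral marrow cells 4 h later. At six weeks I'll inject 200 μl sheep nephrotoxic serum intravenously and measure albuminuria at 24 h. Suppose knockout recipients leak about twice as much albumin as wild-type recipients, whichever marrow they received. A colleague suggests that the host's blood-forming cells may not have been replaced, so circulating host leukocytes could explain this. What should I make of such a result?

I start by asking which host leukocytes could still be present at six weeks. In C57BL/6 mice, 10 Gy is myeloablative, and 10^7 marrow cells is a generous, essentially syngeneic graft. Albuminuria at 24 h reflects the heterologous phase, driven by deposited sheep antibody, complement and rapidly recruited myeloid cells, especially neutrophils. Neutrophils and monocytes turn over within days, so I would expect them to be overwhelmingly donor-derived, roughly 90–95% or more. Some host T cells survive irradiation, but an adaptive response to sheep immunoglobulin takes longer than a day.

How badly would replacement have to fail? If circulating knockout leukocytes doubled the leak, knockout marrow should increase it in wild-type recipients, and wild-type marrow should reduce it in knockouts. To see neither, I would need engraftment to have largely failed in both directions, or a small host remnant to produce the whole effect while a large graft of the same genotype did nothing. Neither is plausible here.

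I do need to distinguish host cells from kidney cells. Some tissue macrophages survive irradiation, and the knockout recipient also lacks Nfkb1 in its liver, vessels and other organs. Glomerular endothelial cells, mesangial cells and podocytes are the natural candidates for such a rapid local injury, but these chimeras cannot identify the cell responsible.

I would therefore read the result as showing that Nfkb1 in radioresistant host cells, most likely resident kidney cells, limits early albuminuria, with no detectable contribution from marrow genotype. Persisting circulating host leukocytes are an unlikely explanation. Genotyping blood myeloid cells before challenge would document replacement for your colleague, and a pre-injection urine sample would confirm that the difference arises after the serum, but I would run the design as planned.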